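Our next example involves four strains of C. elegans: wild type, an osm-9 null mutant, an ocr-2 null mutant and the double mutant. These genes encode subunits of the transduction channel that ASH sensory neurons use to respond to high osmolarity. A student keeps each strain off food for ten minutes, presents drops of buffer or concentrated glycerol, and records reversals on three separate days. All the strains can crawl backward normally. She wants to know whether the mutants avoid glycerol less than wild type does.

Is one waiting time enough here? Recall when it fails. Worms lacking signaling inhibitors such as RGS-2 and RGS-3 can look unresponsive to quinine, apparently because too much signaling reduces ASH output. Time off food turns that defect into hypersensitivity, and does so later in the double mutant. Those strains need at least an hour's time course, with wild type at every point.

Now look at what this student's genes encode. Her mutants lack parts of the channel that produces the sensory response. No inhibitor has been removed, so there is no excess signal for food deprivation to bring down. Her matched ten-minute comparison answers her question.

She should calculate the fraction reversing for each strain, check that buffer responses are low, and compare each mutant with wild type, giving confidence intervals and accounting for the day of testing. If the mutants respond less, she can read that as reduced avoidance. She then reports the glycerol concentration and the wait, as she would for any behavioral assay.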